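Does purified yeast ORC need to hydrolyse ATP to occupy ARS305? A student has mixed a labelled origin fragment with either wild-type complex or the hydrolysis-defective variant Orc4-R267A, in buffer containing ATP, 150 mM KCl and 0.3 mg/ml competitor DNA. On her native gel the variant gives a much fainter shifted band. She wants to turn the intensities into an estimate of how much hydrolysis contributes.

Each lane measures occupancy, f = shifted/(shifted + free). Below saturation, write f as basal binding multiplied by nucleotide stimulation. In this buffer, expect stimulation of about sevenfold for wild type and none for R267A, despite its normal footprints in milder conditions. Yet slowly hydrolysed ATPγS supports wild-type binding, so the missing factor cannot be credited to hydrolysis.

She should therefore keep the protein wild type and calculate f(ATPγS)/f(ATP) on one gel. A value near one means occupancy needs little or no hydrolysis. These expectations rest on one origin, so she should also run both proteins without nucleotide.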